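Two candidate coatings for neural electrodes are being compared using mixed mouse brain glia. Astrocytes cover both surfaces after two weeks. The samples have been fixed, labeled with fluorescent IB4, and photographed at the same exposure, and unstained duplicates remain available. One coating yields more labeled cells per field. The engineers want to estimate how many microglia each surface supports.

A cell enters the count only if it stands out from its surroundings. Let N be the true microglial density, f the round fraction, and d the probability of detecting a ramified cell. Assuming all round cells are detected, the lectin count per area is

L = N[f + d(1 − f)].

When ramified cells stain about as weakly as astrocytes, d approaches zero and L approaches Nf. Two surfaces with equal N but round fractions of one quarter and three quarters would then appear to differ threefold. Relaxing the threshold admits astrocyte signal, and L alone cannot separate N from f.

We therefore need a label that detects both forms. Stain the duplicates for Iba1, IB4 and nuclei, and sample at least ten random fields each, independently of lectin signal. Obtain N from nuclei in Iba1-positive bodies per area. Obtain f from the proportion that are round and IB4-bright.

A low d is supported only by qualitative observations in mixed rat cultures. Estimate yours by scoring IB4 first, then finding what fraction of ramified Iba1 cells you marked.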